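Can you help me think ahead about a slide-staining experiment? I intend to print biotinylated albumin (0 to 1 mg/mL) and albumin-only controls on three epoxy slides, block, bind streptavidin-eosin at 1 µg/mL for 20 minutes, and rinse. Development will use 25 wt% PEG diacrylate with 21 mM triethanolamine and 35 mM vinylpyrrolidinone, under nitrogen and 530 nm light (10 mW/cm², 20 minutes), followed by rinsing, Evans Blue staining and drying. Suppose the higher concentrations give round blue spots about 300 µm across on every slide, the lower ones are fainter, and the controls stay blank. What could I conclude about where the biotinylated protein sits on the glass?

The blue colour is several steps removed from the protein, so each step must preserve position. Printed albumin couples covalently to the epoxy surface, and unbound material is washed away. Protein resettling before blocking would give tails or haze, which round spots argue against. Streptavidin then anchors eosin to accessible biotin, and rinsing removes free conjugate.

Illumination is the step at which signal could wander, because eosin generates soluble triethanolamine radicals and growing chains can diffuse. To misrepresent a 300 µm spot, gel would have to extend tens of micrometres or more beyond it. However, radicals terminate and become diluted away from their source, while chains that crosslink are held at the surface and loose polymer rinses off. Edge broadening is likely to be roughly a few micrometres, which is small at this scale.

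Evans Blue then enters the retained gel. It also binds albumin, so it could in principle stain printed protein directly, but the blank albumin-only controls exclude that at a visible level, along with appreciable nonspecific initiation. Drying mainly collapses the attached film vertically and leaves its footprint in place.

The blue spots can therefore be read as showing where accessible biotinylated albumin is immobilised: in the printed, roughly 300 µm discs, with fainter spots consistent with less bound protein. Because gel formation has a threshold and can saturate, colour is not a proportional measure of amount, and blank glass means below detection.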